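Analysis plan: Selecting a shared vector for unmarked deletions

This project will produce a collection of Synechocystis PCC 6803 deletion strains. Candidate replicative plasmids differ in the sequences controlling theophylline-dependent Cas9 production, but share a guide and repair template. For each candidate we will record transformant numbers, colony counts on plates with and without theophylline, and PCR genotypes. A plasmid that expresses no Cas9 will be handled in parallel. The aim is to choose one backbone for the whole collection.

Transformant number alone will not determine the choice, because it rewards constructs too weak to edit roughly twenty chromosome copies. Our reference will be Ptrc with its 5′ UTR and constant region, followed by riboswitch B and untagged Cas9. It combines high induced output with low leak. PconII reportedly edits poorly, and riboswitch C leaks despite being weak.

Three fresh transformants per design will be suspended separately at OD730 0.2 and plated in fivefold dilutions with and without 0.25 mM theophylline. Green colonies will be genotyped after 10–14 days, and only those lacking the wild-type allele will count as edited.

The primary outcome is yield = (induced count ÷ uninduced count) × fraction of survivors edited, using dilution-corrected counts. Relative to the control, scarce transformants will flag leak, and slight killing will flag weak cutting or escape.

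All candidates will carry PnrsB driving LVA-tagged MazF, and plasmid loss on nickel will be verified. Because existing evidence covers few loci, we will retest the winner at a second target.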